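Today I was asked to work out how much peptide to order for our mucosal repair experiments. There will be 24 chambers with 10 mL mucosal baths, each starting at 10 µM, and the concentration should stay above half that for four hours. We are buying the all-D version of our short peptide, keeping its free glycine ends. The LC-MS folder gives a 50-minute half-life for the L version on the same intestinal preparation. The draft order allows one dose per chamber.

I should budget for three doses per chamber, replacing the bath at 80 and 160 minutes. One dose would work only if the D version stayed largely intact. Its terminal glycines have no handedness, though, and I cannot rely on the neighboring D-residues to keep peptidases off them.

Twice the L half-life gives me 100 minutes. From 2^(−t/100), a single dose would fall to about 19% by four hours, whereas about 57% remains after each 80-minute interval. Three fills for 24 chambers at 0.1 µmol each require 7.2 µmol. If the half-life is only 50 minutes, I will need fills every 40 minutes, or 14.4 µmol, so I will get that quoted too.

The factor of two is thinly supported, and other groups' findings are mixed. Before placing the full order, I will sample a pilot repeatedly over 200 minutes and calculate −0.693 divided by the slope of ln(concentration) against time. I will also track loss of either glycine and both, because our familiar L fragment may no longer be the main one.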